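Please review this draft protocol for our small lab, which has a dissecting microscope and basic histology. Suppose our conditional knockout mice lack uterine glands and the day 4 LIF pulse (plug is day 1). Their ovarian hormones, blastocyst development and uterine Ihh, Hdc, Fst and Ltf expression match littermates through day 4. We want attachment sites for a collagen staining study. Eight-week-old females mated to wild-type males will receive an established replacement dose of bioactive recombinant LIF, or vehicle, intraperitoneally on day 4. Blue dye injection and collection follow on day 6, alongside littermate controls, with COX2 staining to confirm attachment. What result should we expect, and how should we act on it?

The expected result depends on whether LIF is the only thing these uteri lack for attachment. Normally, estrogen on day 4 induces glandular LIF, which acts on the luminal epithelium to permit attachment that night. Normal hormones and blastocysts argue against an ovarian or embryonic defect, and the matching markers suggest that uterine preparation is intact. Injected LIF reaches its target without passing through glands, and an established dose of bioactive protein makes inadequate delivery unlikely. Other glandular secretions are also missing, but the stated findings give no sign that they are needed this early.

Blue bands register locally increased vascular permeability, so inflammation or injection injury could in principle mimic them. However, injury is unlikely to produce discrete, spaced sites, and vehicle-treated knockouts undergo the same handling. Stromal COX2 also accompanies decidual reactions without an embryo, but these mice receive no intraluminal stimulus, and the planned sections will show whether an embryo lies against the uterine lining.

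An absence of bands could reflect a failed dye injection or an infertile mating. The former is evident when the animal fails to turn blue, while the latter should affect only occasional females. Embryo loss before collection would also remove sites. Glands support continued decidualization and embryo growth, so later failure is a real possibility, but day 6 is less than two days after attachment, when even a faltering site should remain identifiable. Such sites need not have normal collagen, which is something the littermate comparison can reveal.

LIF-treated knockouts should therefore show blue, COX2-positive attachment sites on day 6, possibly smaller than those of littermates, while vehicle-treated knockouts should show none. The risk of obtaining no usable tissue appears low. The protocol should proceed as drafted, with confirmed sites taken for collagen staining and described as LIF-rescued attachments in a glandless uterus.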